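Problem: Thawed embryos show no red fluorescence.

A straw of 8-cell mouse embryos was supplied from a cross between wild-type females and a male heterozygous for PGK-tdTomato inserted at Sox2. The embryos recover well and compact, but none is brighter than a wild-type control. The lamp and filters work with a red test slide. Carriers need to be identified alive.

Keep culturing and score again at about embryonic day 4.5. Despite its constitutive reputation, PGK can remain weak until the embryo strongly transcribes the gene hosting the cassette. At Pou5f1 this is around the 8-cell stage, but at Sox2 it is the blastocyst stage, so about half of these dark embryos are probably carriers. Do not discard them or use them as negative controls. Because this timing is only qualitatively established, genotype a few individually tracked embryos to confirm that the later sort separates carriers cleanly.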